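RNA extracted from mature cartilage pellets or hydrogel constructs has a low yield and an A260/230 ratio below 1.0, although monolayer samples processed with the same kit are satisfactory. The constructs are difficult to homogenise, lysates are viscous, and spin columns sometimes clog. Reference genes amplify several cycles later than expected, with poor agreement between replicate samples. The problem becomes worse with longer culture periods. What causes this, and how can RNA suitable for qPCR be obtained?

The likeliest cause is accumulated matrix. Aggrecan and its glycosaminoglycans are polyanions that co-purify with RNA, clog silica and inhibit reverse transcription and PCR. Incomplete disruption further reduces yield, and agarose or alginate adds to the problem.

1. Snap-freeze samples and pulverise them frozen. Release cells from alginate first with cold 55 mM sodium citrate.
2. Homogenise no more than 20 to 30 mg per ml of TRIzol. Spin at 12,000 g for 10 minutes at 4°C and keep the supernatant.
3. Add 0.2 ml chloroform per ml and separate, repeating if the aqueous phase is cloudy.
4. Precipitate with 0.25 ml isopropanol and 0.25 ml of 0.8 M sodium citrate/1.2 M NaCl per ml of TRIzol, which leaves proteoglycans in solution. Add glycogen for small samples.
5. Wash with 75% ethanol, redissolve and clean on a column with DNase and an extra wash to remove guanidine, which also lowers A260/230.

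Quantify by fluorescence, then reverse transcribe neat and tenfold diluted RNA. A gap well below 3.3 cycles indicates inhibition. A normal gap with late amplification suggests scarce or degraded RNA, so check integrity and pool three to five pellets.

If inhibition persists, reprecipitate with 2.5 M lithium chloride or use a CTAB plant RNA method, which is particularly useful for agarose.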